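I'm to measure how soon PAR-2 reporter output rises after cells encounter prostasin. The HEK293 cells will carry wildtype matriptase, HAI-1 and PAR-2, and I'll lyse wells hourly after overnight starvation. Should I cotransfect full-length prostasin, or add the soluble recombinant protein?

The soluble form lacks its anchor, and pared-down molecules can lose effects that depend on positioning. I think of the alpha-1-antitrypsin variant whose fucose sugar no longer aids elastase binding once the chain's outer sugars are shaved off.

For that to defeat this assay, though, the response would have to depend on the missing piece. It probably does for uncleavable R614Q matriptase, which ignores soluble prostasin despite signaling well with the coexpressed, anchored enzyme. But I have no activation-site mutant here. My matriptase is wildtype, which responds to soluble prostasin.

Cotransfection would also deprive me of a defined starting time. I'll add soluble protein at time zero and compare each hourly sample with a matching vehicle well.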